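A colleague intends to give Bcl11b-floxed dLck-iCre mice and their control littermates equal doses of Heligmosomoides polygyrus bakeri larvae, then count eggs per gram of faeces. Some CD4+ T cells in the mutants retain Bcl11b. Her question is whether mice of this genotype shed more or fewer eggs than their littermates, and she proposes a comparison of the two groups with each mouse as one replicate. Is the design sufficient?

Yes. The cells that retain Bcl11b cause trouble when they serve as internal controls for a cell-intrinsic claim. In this infection, their Th2 response in the mesenteric nodes is weak like that of deleted cells, which masks a real intrinsic defect. That kind of claim calls for separate control animals and a test such as a mixed marrow chimera.

Her question, however, concerns egg output from the whole mouse and assigns no effect to individual cells. Equally infected littermates supply the right comparison. She should run the egg counts as proposed.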